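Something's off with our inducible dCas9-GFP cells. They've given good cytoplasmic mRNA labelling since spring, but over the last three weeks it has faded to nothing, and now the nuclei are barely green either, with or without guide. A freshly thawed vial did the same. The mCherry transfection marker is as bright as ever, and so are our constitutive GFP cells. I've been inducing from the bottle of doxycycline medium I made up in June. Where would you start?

Start with fresh doxycycline. It degrades in medium, especially with repeated warming and light, and that June bottle would explain both the gradual fade and the thawed vial failing. Losing nuclear GFP regardless of guide points to failed induction, while your bright mCherry and constitutive GFP largely clear the transfection and microscope.

Make a new stock from powder and compare three wells: no doxycycline, the old medium, and fresh medium with new doxycycline at your usual dose (typically 0.1 to 1 µg/mL). Green nuclei in only the fresh well after 24 to 48 hours settles it.

If that well stays dark too:

- Try the new stock on another Tet-inducible line, or borrow some that is known to work.
- Transfect in an rtTA plasmid and induce again. Rescue means the cells have lost transactivator expression.
- If neither explains it, suspect silencing of the dCas9-GFP cassette, and reselect your earliest vial and sort for inducible cells. This is much less likely, given that the thaw failed in the same way.

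From now on, keep small aliquots dark at -20 °C, add them to medium on the day, and refresh every 48 hours. Titrate the dose again before resuming imaging, since fully active doxycycline may give more cytoplasmic background than you've been used to.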